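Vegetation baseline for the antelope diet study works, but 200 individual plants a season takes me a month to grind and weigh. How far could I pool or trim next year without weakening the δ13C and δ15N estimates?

You could probably get down to 50 or 60 samples. I'd keep the main forage species and make three composites of about five plants for each species and habitat. Keep seasons, plant parts, C3 and C4 plants, and nitrogen fixers separate.

Combine equal dry masses of snipped material and grind once per composite, ideally in a ball mill. Save some of each plant so you can chase odd results.

Pooling preserves the mean but hides individual variation, so use this year's standard deviations in any mixing model. Before committing, average random groups from your existing 200 and see where the diet estimates start to wobble. δ15N will probably set the limit, so cut uniform C4 grasses hardest and keep extra composites for variable browse.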